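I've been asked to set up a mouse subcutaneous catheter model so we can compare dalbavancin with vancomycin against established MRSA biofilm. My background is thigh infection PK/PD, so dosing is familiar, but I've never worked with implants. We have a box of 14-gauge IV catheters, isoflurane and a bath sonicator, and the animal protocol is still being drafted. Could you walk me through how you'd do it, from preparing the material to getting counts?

I'd implant precolonised segments, split lengthwise. Intact lumens have no flow and plug with host tissue, which can shelter bacteria and make both drugs look inactive. The benefit of splitting varies, so pilot vancomycin against vehicle first. Results won't show whether either drug clears a closed device.

Treat from day three, after piloting for stable counts. Cut and split 1 cm pieces aseptically, incubate for about three hours at 37°C in MRSA at 10^7 CFU/mL in TSB with 0.25% glucose, and rinse. Plate a few to confirm loading. Inoculating after implantation is better for studying prophylaxis.

Use immunocompetent mice, about eight per group. Under isoflurane with buprenorphine, clip and disinfect the flank, make a 5 mm incision, and tunnel one segment well away from it to limit extrusion. Lay it open side down against the underlying tissue, check it hasn't flipped, and close with a clip. Write daily monitoring and humane endpoints for weight loss, ulceration and extrusion into the protocol.

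Include baseline, vehicle and both drug groups, treating for seven days. Vancomycin at 110 mg/kg subcutaneously every 12 hours is a common choice, injected far from the implant. Match dalbavancin to human free AUC, which needs repeat dosing because mice clear it faster.

Harvest 24 hours after the last vancomycin dose, noting orientation and plugging. Rinse each segment, submerge it in 1 mL PBS, vortex 30 seconds, sonicate five minutes, vortex again and plate dilutions. Homogenise surrounding tissue separately, and report log CFU change from baseline.

Check beforehand that your bath doesn't reduce viability, and test dalbavancin carryover with spiked samples. Its MIC testing needs 0.002% polysorbate 80 because it sticks to plastic.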